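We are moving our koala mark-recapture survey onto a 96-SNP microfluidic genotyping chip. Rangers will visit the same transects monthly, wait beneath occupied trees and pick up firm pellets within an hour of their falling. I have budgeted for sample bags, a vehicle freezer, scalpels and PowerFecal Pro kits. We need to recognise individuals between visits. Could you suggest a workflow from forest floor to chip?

Each call on your chip comes from gut cells left on the outside of a pellet, which is otherwise mostly leaf and microbes. Shaving frozen pellets recovers that DNA poorly and can leave over half the loci uncalled, so replace the bags with wash tubes.

Prefill wide tubes with 800 µL of CD1 lysis buffer. At the tree, add one pellet, cap, and shake to rinse its whole surface without breaking it. The shaking is essential, as soaking achieves little. Remove the pellet and put the liquid in the vehicle freezer at −20°C.

Within a month, transfer the wash into the kit's first step. Heat for one hour at 65°C, vortex at maximum for seven minutes, finish the extraction, and concentrate the 100 µL eluate to 50 µL.

Support for this is narrow, so pilot it on your chip, and use that run to fix shaking time and force for all rangers. Calculate uncalled loci divided by 96 for each sample, and confirm that duplicate pellets agree before declaring any recaptures.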